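Does a challenge keep its force with time? A rotating rod can expose poor coordination in mutant mice, yet mutants with earlier sessions may stay on as long as normal animals, possibly because practice lets them compensate.

Young female fruit flies kept in cold, short days rarely carry yolk at three weeks. Later, yolk returns without any warming, probably because ovarian arrest weakens. In both cases, an unchanged challenge tells us less once the animal has lived with it.

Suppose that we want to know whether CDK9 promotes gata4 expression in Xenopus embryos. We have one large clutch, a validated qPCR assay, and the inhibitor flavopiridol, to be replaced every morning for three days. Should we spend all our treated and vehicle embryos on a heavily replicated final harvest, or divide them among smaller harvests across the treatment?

The drug corresponds to the rod or the cold, and the final harvest to the experienced animal. It could understate the effect, although the cases share no known mechanism and frogs need checking.

Zebrafish show that even the sign can change. Despite daily flavopiridol, phosphorylation of CDK9's target, polymerase II Ser2, can recover by four days of age, with Cdk9 raised and initially reduced gata4 now above control.

Choose the smaller harvests, starting within hours of dosing. Measure both gata4 and phospho-Ser2 each time, since a transcript can also rebound while phosphorylation stays low. Judge regulation from the first harvest showing clear inhibition.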